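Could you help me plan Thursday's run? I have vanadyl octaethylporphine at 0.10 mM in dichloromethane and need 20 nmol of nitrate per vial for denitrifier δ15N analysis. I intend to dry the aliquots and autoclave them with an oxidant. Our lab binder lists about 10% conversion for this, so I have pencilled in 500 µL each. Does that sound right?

Borrowing that yield could leave you with ten times too much nitrate. Poor conversion appears to reflect the recipe, probably too little base, rather than insolubility. In 0.05 M potassium persulfate with 0.5 M NaOH, this dried standard converts almost completely without UV pretreatment.

With four nitrogens per molecule, you need 5 nmol of pigment, or 50 µL. Dry it, add 1 mL of that reagent, cap tightly, and autoclave for 55 minutes at 120°C. The evidence is limited to pure standards, so confirm your blank-corrected nitrate yield before Thursday.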